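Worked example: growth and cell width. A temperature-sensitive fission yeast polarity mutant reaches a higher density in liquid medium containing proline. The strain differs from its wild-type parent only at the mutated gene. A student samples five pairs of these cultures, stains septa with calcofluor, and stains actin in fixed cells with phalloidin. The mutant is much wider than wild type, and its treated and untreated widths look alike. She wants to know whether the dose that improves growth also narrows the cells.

The ordinary paired comparison answers her question. Extra controls become necessary when cells grow while expressing an actin reporter such as Lifeact-GFP, which can partly correct a mutant's shape and leave a treatment little to improve. Morphology must then be compared with and without the reporter. This strain carries only its mutation, and both stains were added after growth, so nothing used for imaging could have rescued it beforehand.

Proceed with the data in hand. Average the septal widths within each culture, and subtract the treated mean from the untreated mean for each pair. Report the average of the five differences with its 95% confidence interval, which is the mean ± 2.78 × SD/√5. The cultures are the replicates, however many cells were measured.

If the interval is narrow, includes zero and excludes any worthwhile fraction of the gap to wild type, conclude that this dose improves growth without appreciably correcting width. Growth and shape came from the same cultures, so they can be compared directly. A wide interval calls for more cultures. The conclusion applies to width in this strain under these conditions.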